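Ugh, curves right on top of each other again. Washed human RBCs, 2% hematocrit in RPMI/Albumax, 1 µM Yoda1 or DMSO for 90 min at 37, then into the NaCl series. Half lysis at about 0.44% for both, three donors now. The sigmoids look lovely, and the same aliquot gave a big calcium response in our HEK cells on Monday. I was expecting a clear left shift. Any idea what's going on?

My best bet is that you're reading too early. In RPMI/Albumax, 1 µM Yoda1 takes about 6 hours to dehydrate red cells detectably, so expect overlapping curves at 90 minutes. Half lysis at 0.44% is normal, so the assay sounds fine.

Low calcium probably explains the delay. RPMI has only about 0.4 mM, and shrinkage depends on enough entering to open the Gardos channel, so that potassium loss outpaces sodium gain. Albumax may add to it by binding Yoda1, which is very hydrophobic. The HEK result shows the aliquot is active, but a calcium signal can come hours before measurable water loss.

Next time, keep sterile cultures going and run full curves at 0.5, 3, 6 and 24 hours, each with donor-matched DMSO. Onset may differ with your cells, so don't skip the last sample.

Alongside, wash some cells three times to remove the protein and split them between plain RPMI and HEPES saline (in mM, 140 NaCl, 4 KCl, 2 calcium chloride, 10 HEPES and 10 glucose, pH 7.4). In each, run DMSO and 1 µM Yoda1 for 30 minutes at 37 °C, which should give a clear shift in the saline. Add Yoda1 straight from DMSO while mixing, since it can precipitate in aqueous intermediates. Include 1 µM A23187 in the saline to check the assay. For these, just use 0.35, 0.40 and 0.45% NaCl, plus water and isotonic controls.

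If saline shifts early and complete medium late, just incubate longer. If plain RPMI also shifts early, Albumax is contributing. If only A23187 works, make fresh Yoda1 stock. If even that fails, check the buffer's calcium and potassium, and look for shrinkage independently by MCHC, using hemoglobin and a spun hematocrit on a concentrated sample.

If you need dehydrated cells sooner in Albumax, for parasite culture say, try 2 to 5 µM Yoda1 with matched DMSO, rechecking the timing and watching for haze and hemolysis. Alternatively, dehydrate the cells in the saline and then return them to complete medium, checking that the shift lasts as long as your experiment.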